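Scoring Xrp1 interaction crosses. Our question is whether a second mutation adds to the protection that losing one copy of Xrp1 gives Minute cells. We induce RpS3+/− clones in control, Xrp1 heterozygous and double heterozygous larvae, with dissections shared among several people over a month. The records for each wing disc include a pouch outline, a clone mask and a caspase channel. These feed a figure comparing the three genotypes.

1. **Agree on one sex for everyone to dissect, or keep two separate datasets.** Males have markedly lower Minute coverage. The gap appears weaker in Xrp1 heterozygotes but remains, so picking more females among the double heterozygotes could create apparent extra protection.

2. **Heat-shock all three genotypes together each time.** Coverage varies between batches, so comparisons must match in both sex and batch.

3. **Compute clone mask area divided by pouch area.** Do not merge the sexes afterwards. The merged mean, pM + (1 − p)F, depends on the male fraction p as well as the male and female means, M and F.

4. **Count dying losers independently of area.** Use full-depth stacks to catch basal cells, and give the apoptotic fraction for clone centres and for the 8 µm bordering winners. Border death has no detectable dependence on sex, and it can fall without any gain in coverage.

5. **Plot your controls by sex.** Only one laboratory's evidence supports the gap, and its cause is unknown, so establish its size under your conditions.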